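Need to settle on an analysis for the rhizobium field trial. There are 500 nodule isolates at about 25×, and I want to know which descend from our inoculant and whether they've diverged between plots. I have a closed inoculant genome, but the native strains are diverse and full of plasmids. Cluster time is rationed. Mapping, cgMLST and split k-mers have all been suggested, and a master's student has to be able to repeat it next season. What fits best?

Screen with split k-mers, then map only the inoculant-like isolates.

Run SKA2 on trimmed reads with k of 31. Choose the minimum count by running ska cov on a few isolates, including the shallowest, and expect about 3. At your depth, the default of 5 can discard many real k-mers, hiding SNPs and making true descendants seem to lack inoculant sequence. Compare against the inoculant in small batches to limit memory. Descendants should contain nearly all its chromosomal k-mers with very few SNPs.

Map those and any borderline isolates to your closed genome with Snippy, masking repeats. Compare plots using chromosomal SNPs, and assess plasmids separately by coverage because they move between strains. Expect little divergence in one season, and sequence the inoculant batch to identify existing variants.

cgMLST is worthwhile mainly if you also want to classify the natives. For the student, leave one script, pinned software versions and ten test isolates.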